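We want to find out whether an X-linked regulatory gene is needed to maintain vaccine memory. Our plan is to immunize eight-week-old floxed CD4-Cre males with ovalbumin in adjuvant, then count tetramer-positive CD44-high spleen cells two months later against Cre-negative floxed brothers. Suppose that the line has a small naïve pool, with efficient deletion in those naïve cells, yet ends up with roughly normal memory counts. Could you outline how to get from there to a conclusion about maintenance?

What stands out is that your deletion evidence comes from the shrinking naïve pool, while your conclusion concerns CD44-high cells. In CD4-Cre lines with this pattern, the CD44-high compartment can consist of cells that escaped recombination. That is reason to check your vaccine-specific cells too, since tetramer binding says nothing about genotype.

1. At the two-month harvest, sort naïve, CD62L+CD44+ and CD62L−CD44+ cells from both CD4 and CD8 lineages. Collect the tetramer-positive cells separately. Run genomic PCR for the floxed and deleted alleles on each sample.

2. If both alleles appear, start with a qPCR estimate. Normalize the floxed exon to an unaffected locus and then to cells from the Cre-negative brothers, giving r = 2^(−ΔΔCt). Your males have one copy of the gene, so r is the undeleted cell fraction. Multiply each count by 1 − r to obtain the mutant count.

3. Interpret fully deleted subsets normally. If undeleted cells have taken over, report that mutants fail to persist or compete. Normal totals would then be no evidence of mutant memory.

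4. To examine persistence after finding outgrowth, use young mice and follow subsets with confirmed deletion. Inject 1 mg BrdU intraperitoneally, supply 0.8 mg/mL in drinking water for 14 days, and chase for 60 days.

5. To examine division, take confirmed deleted cells from young donors, label them with CFSE, and inject 2–6 million intravenously into Rag-deficient hosts. Examine lymph nodes on day 2 for homing and on days 4–7 for division.

6. For maintenance itself, change the timing of deletion. CD4-Cre acts in the thymus, well before priming. Immunize mice with an inducible Cre, let the effector response contract, and only then induce deletion. Confirm deletion in the memory cells after induction and at each harvest, and judge maintenance by how the number of deleted memory cells changes.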